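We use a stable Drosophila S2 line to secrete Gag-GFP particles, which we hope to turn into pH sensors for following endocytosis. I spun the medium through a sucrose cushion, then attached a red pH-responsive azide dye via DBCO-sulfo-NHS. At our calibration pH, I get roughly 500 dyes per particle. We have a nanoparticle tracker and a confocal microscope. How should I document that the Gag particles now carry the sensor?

Bulk dye per particle is a weighted average over everything in the tube, including the extracellular vesicles that sediment with Gag particles. In HEK293 material, those vesicles can monopolise amine labelling, leaving most Gag particles apparently dark. That may not hold for S2 cells, so measure it.

Write the balance as M = fE + (1 − f)V, where V is the Gag particle loading you want. M is your average minus a DBCO-free control. Get the vesicle share, f, from your tracker as 1 − GFP count/scatter count.

The decisive measurement is E, the dyes per vesicle. Collect vesicles from an empty-vector line with the same culture history, and react them identically at the vesicle concentration present in your sample. Solve for V with propagated errors. If fE accounts for M, you have not demonstrated sensor attachment to Gag particles.

Control vesicles may differ from co-secreted ones, so also image at your calibration pH. Record red brightness and the percentage of green spots with red within one particle diameter. If both approaches implicate vesicles, consider building the sensor on them.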